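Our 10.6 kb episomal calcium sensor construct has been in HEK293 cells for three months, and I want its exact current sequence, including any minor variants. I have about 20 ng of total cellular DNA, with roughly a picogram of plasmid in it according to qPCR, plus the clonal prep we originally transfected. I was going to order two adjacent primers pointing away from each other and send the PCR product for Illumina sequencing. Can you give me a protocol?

Your adjacent primers would cover about 50 bases that you need to read. The product would carry oligo sequence there, whatever the cells contain. Use an inward-facing pair with PrimeSTAR GXL. You might expect only a tiny amplicon, but this enzyme also makes the complete circle plus that amplicon, with little loss of efficiency relative to your design. The long molecule contains an internal copy of each binding site.

1. Choose facing primers in unique sequence, with 5′ ends about 130 bp apart and roughly 85 bp between their 3′ ends. Their sites must not overlap.

2. In 10 µL of GXL buffer, combine 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and a few nanograms of extract. Other polymerases are untested for this. Process diluted clonal prep in parallel, and include an outward pair as a positive control.

3. Start at 98°C for 30 seconds, then cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

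4. Run a 0.7% agarose gel, expecting bands near 130 bp and 10.7 kb. Purify the upper one. If it is faint, vary the input and lengthen extension.

5. Sequence, assemble de novo and merge the duplicated ends. Trim terminal oligo sequence, and call each binding site only from reads reaching past that primer's 5′ end.

6. Remap the reads and investigate abrupt depth changes outside the overlap as possible deletions.

7. Set your variant threshold from the clonal prep. With bases above Q30, 0.5% is reasonable if background errors remain under 0.3%.

Recovery of primer-site mismatches has not been directly tested, and the short product might carry oligo sequence inward, so verify mixed calls there with flanking primers. Integrated tandem repeats would also give the long band, so it cannot prove that your construct remains episomal.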